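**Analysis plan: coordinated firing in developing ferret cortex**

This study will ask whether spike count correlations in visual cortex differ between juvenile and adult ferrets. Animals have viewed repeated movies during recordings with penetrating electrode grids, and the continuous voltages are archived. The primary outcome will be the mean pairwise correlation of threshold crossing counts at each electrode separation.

We will whiten across channels before detection, because background remaining after median subtraction can produce simultaneous, normal-looking crossings that inflate correlations. Filtered, median-subtracted voltages X will be multiplied by W = (C + εI)^(−1/2), where C is their covariance and ε a small stabilizer. We will then re-estimate C from X, omitting events beyond 3σ in WX, and threshold the entire rewhitened recording, initially at −6σ.

Because supporting evidence is sparse, we will report coincidences within ±0.5 ms and correlations with and without whitening at each age, matching rates where they differ.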